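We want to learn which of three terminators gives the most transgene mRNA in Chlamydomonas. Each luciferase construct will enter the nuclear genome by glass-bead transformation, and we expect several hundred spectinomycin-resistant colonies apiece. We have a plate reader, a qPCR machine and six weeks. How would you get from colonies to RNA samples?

Start from what selection guarantees, which is resistance alone. Whenever a sample includes many individuals lacking the activity of interest, their bulk can bury differences among the rest in measurement background.

Your colonies may be mostly non-expressers, so scraping them together could make unequal terminators tie in RT-qPCR. Dilution is the likely cause, although data are scant and not every lab sees the problem.

Check by screening first. Pick 160 colonies at random per construct into 200 µL TAP and grow them for three days. Read luciferase, subtract the parent's value, and divide by chlorophyll fluorescence. If most clones of all three express, ordinary pools should serve. If few do, expand and retest each construct's top five, then mix equal cell numbers for DNase-treated RNA. Repeat with independent transformations, and report both the fold change among top expressers and the fraction that expressed.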